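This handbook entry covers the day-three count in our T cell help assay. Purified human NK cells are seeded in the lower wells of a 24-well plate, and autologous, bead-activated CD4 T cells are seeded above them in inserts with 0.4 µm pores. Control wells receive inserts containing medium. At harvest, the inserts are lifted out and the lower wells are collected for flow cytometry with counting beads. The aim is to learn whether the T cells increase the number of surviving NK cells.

A membrane with 0.4 µm pores keeps the two populations from touching, so the ordinary CD3−CD56+ gate is appropriate. That gate undercounts when NK cells are mixed directly with activated T cells, because they can take up CD3 during contact and stain weakly for CD4. Those cultures need a pre-culture label or positive NK markers. Here the T cells stay in the insert.

1. Collect each lower well completely and add the same quantity of counting beads, so that recovery is comparable between wells.
2. Stain for viability, CD3 and CD56. These are sufficient to identify NK cells in this design.
3. Gate live singlets, because dead cells and clumps distort both staining and counts.
4. Select CD3−CD56+ events, using your usual controls to place the boundary. This also removes any T cells left over from purification.
5. Calculate NK cells per well as NK events × beads added/bead events, which corrects for the fraction of the sample acquired.
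6. Compare wells with and without T cells within each donor, since baseline survival varies between people.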